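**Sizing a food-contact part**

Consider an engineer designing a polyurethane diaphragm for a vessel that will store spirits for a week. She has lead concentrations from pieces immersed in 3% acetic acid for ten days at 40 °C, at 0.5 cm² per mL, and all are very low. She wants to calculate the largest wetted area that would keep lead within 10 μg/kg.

The calculation first needs a matching test in 50% ethanol. Certain polyurethanes give up over a hundred times more lead to ethanol than to acid, so an area derived from acid alone could be a hundredfold too generous. Other formulations release more into acid.

She should expose duplicates in both liquids, confirm that they agree and that blanks are clean, and call the higher concentration C, in μg/kg. Assuming equal release per unit area, the maximum area in cm² is 0.5 × vessel volume in mL × 10 ÷ C. She should size the diaphragm within that figure.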